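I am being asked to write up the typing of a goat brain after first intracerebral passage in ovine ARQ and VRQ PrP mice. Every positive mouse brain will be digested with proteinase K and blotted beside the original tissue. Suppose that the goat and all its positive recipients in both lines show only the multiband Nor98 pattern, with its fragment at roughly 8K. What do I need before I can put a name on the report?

I would distrust the blot if I were choosing between 19K and 21K. Goat BSE gives scrapie-like 21K in some tgShpIX ARQ mice, and classical scrapie often gives 19K in VRQ and bovine PrP mice. That choice needs a comparison of transmission efficiency across all three hosts, alongside individual blots.

Here, though, every brain has only the Nor98 pattern with its 8K fragment, which neither BSE nor classical scrapie produces in these mice. Another mouse line would add nothing to this call. I will report Nor98 from the blots.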